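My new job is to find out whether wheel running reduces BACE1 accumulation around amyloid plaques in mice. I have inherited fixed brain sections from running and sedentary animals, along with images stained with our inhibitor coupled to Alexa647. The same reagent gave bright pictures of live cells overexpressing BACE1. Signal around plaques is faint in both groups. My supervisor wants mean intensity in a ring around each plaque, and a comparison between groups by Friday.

Before drawing rings, I need evidence that these pixels report BACE1. Two failed stains would also look alike. A dye on a small inhibitor is part of the ligand, and Alexa647 can leave it a hundredfold weaker than a rhodamine version. Bright live overexpressing cells do not establish binding in fixed brain.

First I will stain adjacent sections with and without preincubation in 2 µM unlabeled inhibitor, plus knockout tissue. Whatever persists is background. I will also assay conjugate and parent together, including probe-only wells, and estimate occupancy as c/(c + Kd), using free probe concentration for c and IC50 as a rough Kd.

If specific signal is missing, I will request the Alexa488 conjugate despite the greener background. Few probes support that choice, so it needs the same checks and an independent binding measurement. I will titrate it on spare sections, starting around 100 to 300 nM.

Only then will I restain both groups, subtract background from the rings and compare per-animal means. Friday's report may have to say that the question remains open.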